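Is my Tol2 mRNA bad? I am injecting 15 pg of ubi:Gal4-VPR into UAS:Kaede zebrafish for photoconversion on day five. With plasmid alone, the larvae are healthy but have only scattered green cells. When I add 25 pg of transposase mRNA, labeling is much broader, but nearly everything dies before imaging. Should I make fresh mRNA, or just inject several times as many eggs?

Your mRNA is probably working well. Integration turns brief, patchy Gal4-VPR expression into widespread, lasting expression, which is lethal at that dose. Use QF-VPR with QUAS:Kaede instead. Most embryos tolerate it despite the identical VPR, so the trouble appears to lie in Gal4's DNA-binding domain.

That conclusion leans mainly on one lab, but you can check the cause yourself. Inject transposase by itself, and transposase with a frameshifted driver. If both groups stay healthy, blame the driver protein.

Next, try QF-VPR at 1, 3, 7.5 and 15 pg with transposase, since it too is toxic in excess. Use roughly 100 embryos per dose over three clutches, tracking deaths and deformities to day five. Your injection total is the number of larvae wanted divided by the healthy, Kaede-positive fraction, plus a margin. Confirm that they are bright enough to photoconvert.

If you are tied to UAS, test much less plasmid or an inducible or tissue-specific promoter. Scaling up the present mix would probably leave you with just a few dim larvae.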